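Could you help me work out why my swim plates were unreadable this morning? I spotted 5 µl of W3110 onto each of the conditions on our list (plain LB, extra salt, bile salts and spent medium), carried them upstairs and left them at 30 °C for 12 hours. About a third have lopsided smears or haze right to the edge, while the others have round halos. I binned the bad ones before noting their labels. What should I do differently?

My best bet is that the drops ran when you carried the plates upstairs. Five microlitres sits on soft agar for quite a while, and any surface water then spreads the cells across the plate. There are three things I'd fix, in this order.

1. Stop the inoculum from running. Stab halfway into the agar with a toothpick dipped in culture, or inject 1 to 2 µl, without touching the plastic, since cells can spread underneath. Inoculate beside the incubator. If you must spot, use 2 µl and let it soak in for 15 minutes before moving anything.

2. Get rid of surface moisture, the likeliest cause of haze to the edge. Cool the agar to about 50 °C, pour 25 ml per plate and leave the plates in a single layer for three to four hours. Give them all the same 10 minutes with lids off in the hood, and remove any condensation from the lids.

3. Protect the gel, which tears or slumps easily. Use 0.3% agar, mix well before pouring, carry the plates on a level tray and incubate them lid up. Check that adding spent medium or other stocks hasn't diluted the agar, and compensate with a stronger base if it has.

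Without the labels, you can't tell whether one condition was responsible, so next time run three plates per condition, plus three plain LB plates spotted and carried the old way. If only those extras smear, it was the handling. If failures cluster in one condition, check its recipe and firmness, especially with bile salts, which help liquid spread and can soften the gel. Growth that wipes off with a gentle touch of a loop points to a wet surface, whereas swimming cells are within the agar.

Look at six and eight hours too, because a very motile W3110 stock could reach the edge by twelve. If round halos are simply outgrowing the plate, read them earlier. Photograph everything with labels showing before binning any.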